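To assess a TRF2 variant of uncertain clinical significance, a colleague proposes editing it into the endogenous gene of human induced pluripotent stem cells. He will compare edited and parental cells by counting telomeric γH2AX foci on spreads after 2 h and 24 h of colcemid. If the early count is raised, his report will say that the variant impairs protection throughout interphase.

That conclusion requires looking at interphase cells. Ser62 mutants expressed in TRF2-depleted fibroblasts raise the 2 h metaphase count although interphase protection holds. This is known from one human line and may or may not carry over to edited stem cells, but no fixed spread dates its foci.

He should count telomeric γH2AX in untreated edited and parental nuclei, include TRF2-depleted cells to demonstrate detection, and give each metaphase time point its own result. Approve the interphase claim only if the edited nuclei show excess damage.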